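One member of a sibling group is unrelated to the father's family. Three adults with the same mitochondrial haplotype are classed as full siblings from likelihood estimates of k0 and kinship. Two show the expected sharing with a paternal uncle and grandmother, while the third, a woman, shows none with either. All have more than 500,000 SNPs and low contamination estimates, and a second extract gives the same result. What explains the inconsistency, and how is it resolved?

She is most likely the mother of the other two. A mother shares their mitochondrial haplotype, has the same kinship of 0.25 as a sister, and is normally unrelated to their father's brother and mother. The sibling call rests on k0, which can be inflated enough to put a parent and child inside the sibling cluster even above 500,000 SNPs. Genotype error, damage or mismatched allele frequencies are possible causes. A second extract can reproduce those biases, and similar adult ages at death say nothing about generation.

The less likely alternative is a maternal half-sister, whose kinship should be near 0.125 unless inflated by a poor baseline or an inbred mother. A full sister is excluded, since she would share about a quarter of her DNA with each paternal relative.

The existing data should settle it:

1. Examine sharing along the chromosomes with imputation and ancIBD, and cross-check with KIN or windowed mismatch rates. This is the decisive test. A mother shares one copy essentially everywhere, full siblings have long stretches sharing none or both, and a half-sister shares one copy over about half the genome.
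2. Compare k0 and k2 across the three pairs. If she is the mother, both of her pairs may have lower values than the true sibling pair, which should be near 0.25 for each, but similar values do not rule it out. Rerun on transversions with better-matched frequencies, using the grandmother and uncle as a parent and child control.
3. Test the three together. Wherever the two siblings share neither copy, they inherited different maternal chromosomes, so their mother must still match each of them.
4. If either sibling is male, check his X, which should match his mother along its whole length.

If sharing is continuous, redraw her as the mother and the partner of the uncle's brother, whatever k0 says. If about half the genome is unshared, place her as a maternal half-sister. Should the segments be too noisy, sequence the existing libraries more deeply, and meanwhile report her as the probable mother on the strength of the pedigree.

Make step 1 routine for every first-degree pair before assigning generations. Without the father's relatives, a mistake like this could pass with no conflict at all.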